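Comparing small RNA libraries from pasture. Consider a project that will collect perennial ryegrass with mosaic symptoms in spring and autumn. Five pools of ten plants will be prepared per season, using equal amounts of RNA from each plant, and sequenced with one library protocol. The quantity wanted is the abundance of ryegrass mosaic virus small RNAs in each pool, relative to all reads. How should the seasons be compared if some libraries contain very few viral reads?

Low counts mislead when they are used to decide whether plants are infected. A grass pool can give no viral contigs even though most of its members are RT-PCR positive, so an infection survey needs RT-PCR on every pool, followed by individual tests in the positive ones.

This project, however, asks for the abundance of the small RNAs themselves. A pool containing few of them has a low value for exactly the quantity of interest, and a positive RT-PCR would not alter that value. The usual read-count analysis is appropriate.

Map every library to the viral genome with the same settings, retaining duplicates and allowing one mismatch. Divide mapped reads by total sequenced reads and multiply by one million. For example, a supposed 60 viral reads among 20 million would give 3 reads per million. Treat each pool as one replicate, giving five per season, and show the individual values with their spread.

Keep the low libraries in the analysis, and report the seasonal comparison as viral small RNA abundance.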